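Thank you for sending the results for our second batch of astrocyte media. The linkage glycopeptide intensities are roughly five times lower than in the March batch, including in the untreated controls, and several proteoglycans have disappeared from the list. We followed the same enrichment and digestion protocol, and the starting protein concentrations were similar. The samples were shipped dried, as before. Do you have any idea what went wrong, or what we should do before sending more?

Because the controls fell too, my best guess is a technical loss during enrichment or digestion, although we need to exclude our instrument. The missing proteoglycans have probably just dropped below detection.

I'd first check for new anion exchange material or buffers, since slightly saltier loading or wash conditions can reduce recovery. Next is the chondroitinase, as ageing enzyme, residual salt or inhibition by copurifying nucleic acids can leave remnants longer than the usual hexasaccharide, which our search would miss. Test your aliquot on chondroitin sulfate, looking for a rise at 232 nm, and replace it if sluggish. The cultures may also have supplied less proteoglycan. Total protein can mostly reflect residual serum or cell lysis, so compare passage, confluence and conditioning time.

On our side, the quickest check is to compare the quality control runs and reinject any remaining March sample beside a new one. If both are weak, the problem may be ours, and rerunning could be enough. We'll also search both batches for octasaccharide and longer remnants, adding 379.1115 Da per disaccharide and 79.9568 Da per sulfate. A shift towards these would suggest incomplete digestion.

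Please hold the remaining samples for now. If you have March medium, process it beside the new medium with fresh reagents, spiking both with about 1 µg of bovine aggrecan. Weak aggrecan glycopeptides would point to processing, while good recovery with weak astrocyte signals in only the new medium would point to the cultures. Before chondroitinase, treat half of each desalted preparation with Benzonase (2 mM magnesium chloride, pH 8.0, 2 hours, 37 °C), heat-inactivate and ultrafilter. Adopt this step if the hexasaccharide signal recovers. Keep the flow-through and washes so that any loss can be traced.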